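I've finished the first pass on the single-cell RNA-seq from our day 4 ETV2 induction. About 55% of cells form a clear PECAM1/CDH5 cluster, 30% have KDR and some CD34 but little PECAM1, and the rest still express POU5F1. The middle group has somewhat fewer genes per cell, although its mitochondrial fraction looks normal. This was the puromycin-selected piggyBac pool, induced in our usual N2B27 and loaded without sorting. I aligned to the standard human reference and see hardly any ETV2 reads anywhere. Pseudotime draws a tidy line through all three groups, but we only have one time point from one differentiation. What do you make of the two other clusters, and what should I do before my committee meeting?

The POU5F1 cluster most likely contains cells that never expressed enough ETV2, which is common in piggyBac pools because puromycin resistance doesn't guarantee inducibility. The KDR/CD34 cluster is probably partly converted, but one time point can't distinguish delayed cells from stalled ones. Pseudotime could draw the same line through cells that simply received different ETV2 doses.

The missing ETV2 reads aren't alarming. With a 3′ library, transgene reads mostly fall in vector sequence that the human reference lacks.

Before the meeting, I'd work in this order:

1. Realign with the transgene added, including its 3′ UTR through the polyadenylation site, plus rtTA and the resistance gene. Little transgene in the POU5F1 cells and intermediate levels in the middle group would support a dose effect.

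2. Check that the middle cluster is real. Low depth can hide PECAM1 even when mitochondrial content is normal, so downsample to matched counts and recluster. Check ambient RNA too. Doublets are less likely given the lower gene counts.

3. Look for positive markers. TAL1, LMO2, FLI1 and ESAM would support early endothelium, while PDGFRA and HAND1 would suggest other mesoderm. Confirm pluripotency in the third group with SOX2, NANOG and DNMT3B.

4. Repeat the induction, ideally twice, with a no-dox control. Stain for ETV2 and OCT4 at 24 hours, then run flow for KDR, CD34, CD31, CD144 and TRA-1-60 on days 2, 4 and 6. An ETV2-negative fraction near 15% would fit nonresponders. The insulin in N2B27 may also lower conversion, though medium effects vary between labs and may differ in a pool. To check, give nearly confluent wells three days of dox in plain DMEM/F12 or N2B27 and compare purity and yield, expecting some cell loss in the plain medium.

5. If time allows, sort the KDR-positive, CD31-negative, TRA-1-60-negative cells on day 4 and reculture with dox and VEGF for three days. Gaining CD31 and CD144 would show that they can still convert.

If the meeting is close, the first three need no new cells. Present three states from one experiment, with the trajectory as a hypothesis. Propose deriving clones if ETV2 is patchy, or adjusting medium and density before adding a CHIR mesoderm step if it's uniform. I'd hold off on more sequencing until then.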